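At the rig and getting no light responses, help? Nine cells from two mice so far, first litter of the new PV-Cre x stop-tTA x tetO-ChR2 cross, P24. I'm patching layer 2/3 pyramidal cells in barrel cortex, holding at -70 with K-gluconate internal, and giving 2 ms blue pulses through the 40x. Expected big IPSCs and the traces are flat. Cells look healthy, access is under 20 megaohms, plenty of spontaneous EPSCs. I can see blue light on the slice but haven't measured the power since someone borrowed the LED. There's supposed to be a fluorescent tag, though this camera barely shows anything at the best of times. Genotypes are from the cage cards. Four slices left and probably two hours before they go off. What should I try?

Depolarize the cell first. With a typical low-chloride K-gluconate internal, -70 mV is close to the chloride reversal potential, so even large inhibitory conductances can look flat. Hold at -40 mV, or 0 if the cell tolerates it, and look for outward currents. Use full LED power and 5 to 10 ms pulses centered on the soma, about 15 seconds apart. Spontaneous outward IPSCs will confirm that you can see inhibition.

If that fails, spend five minutes on the light. Open the field stop, remove any neutral density filters, and check the cube, current limit and that your protocol actually triggers the flash. If a meter is handy, a few milliwatts at about 470 nm under the objective should be plenty.

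Then take a fresh slice and patch two or three fast-spiking interneurons in layer 4 or 5, aiming for rounded somata without an apical dendrite. Give a 500 ms pulse at -70 mV. An immediate inward current lasting through the pulse means ChR2 is present, so check in current clamp whether the light drives spikes. A small, subthreshold response means weak expression or too little light. Nothing in several cells with good light points to the mice, and I'd stop patching there.

Low expression is quite plausible at P24, because PV-Cre only gets going in cortex around the second to third week, and tTA and then ChR2 must accumulate afterward. Cage cards may also describe the cross rather than each pup. Fix one slice now in 4% PFA to stain for the tag and PV, save tissue to genotype all three alleles, and check whether the cage or dam has had doxycycline.

Next time, use confirmed triples at P35 or older, with a cesium-based internal at 0 mV. If those also lack expression, check stop excision and tTA RNA, since a stop-tTA line that works elsewhere may give nothing in a new cross. PV-Cre crossed to Ai32 skips the tTA step and is the dependable fallback.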